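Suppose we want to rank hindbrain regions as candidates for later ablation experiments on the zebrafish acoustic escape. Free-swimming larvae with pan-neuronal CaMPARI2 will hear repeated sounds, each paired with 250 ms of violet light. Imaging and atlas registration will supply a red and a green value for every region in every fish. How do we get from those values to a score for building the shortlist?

Begin each pulse 750 ms after the sound by default. To see why timing matters, follow how the red signal arises.

CaMPARI2 turns red permanently where violet light and high calcium coincide. A region's ratio, R = red/green, therefore reflects how convertible its indicator was during the pulses, accumulated over trials.

Background activity also contributes. Controls given the same sounds and light, with pulses ending at sound onset, measure that contribution. The score for each fish and region is then:

E = R / (median control R for that region).

Thus E depends on the window illuminated, and the best window need not be the one nearest the movement. The escape can be complete within 200 ms, yet responding hindbrain regions have larger, more consistent E with a 750-ms onset than with a 250-ms onset. A ranking from early pulses rests on weaker, noisier scores.

Since laboratories differ in what they find, calculate E for separate groups at both onsets in one session, using identical pulses and common controls. Adopt the onset with larger, more consistent E in regions named beforehand, then rank the candidates by their scores.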